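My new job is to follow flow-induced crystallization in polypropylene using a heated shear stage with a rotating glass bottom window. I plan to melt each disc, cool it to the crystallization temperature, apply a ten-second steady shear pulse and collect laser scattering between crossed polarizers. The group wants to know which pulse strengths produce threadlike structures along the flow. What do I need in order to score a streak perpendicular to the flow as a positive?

First I need to see what the stage does without polymer. Rheometer cells with glass plates can make that very streak when empty, even between crossed polarizers, and it can come and go with plate angle. I should expect the same here and check. Each pulse could park the window at a different angle, so even a dark image before shear wouldn't protect me from a false positive.

I'll image the empty stage through 360° at working temperature, matching the run's beam position, polarizers, exposure and gain. Any streak might come from grime, a scratch or birefringence in stressed glass, and I have no grounds to rank them. I'll start by cleaning or finding a clear stopping angle, then redo the blanks and run one disc again to compare patterns.

If streaks persist, I can mask the sectors they cover in the blanks, holding the mask and scattering-vector band constant and noting the angles. That would also remove any thread signal there.

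I'll score a positive only with clear blanks and a streak that returns with the pulse after cleaning and reloading.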